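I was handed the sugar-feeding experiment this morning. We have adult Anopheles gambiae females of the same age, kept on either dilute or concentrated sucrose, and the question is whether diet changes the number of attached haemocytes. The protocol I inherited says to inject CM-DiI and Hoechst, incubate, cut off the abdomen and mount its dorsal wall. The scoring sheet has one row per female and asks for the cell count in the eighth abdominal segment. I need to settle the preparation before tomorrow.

Most people would dissect and count the flat mount, just as the protocol says. Is there any reason for me to do otherwise?

The trouble I remember with CM-DiI comes from damaged flight muscle. Torn fibres pick up the dye, and their glow conceals haemocytes in the thorax and first abdominal segment. If I were scoring there, I would have to count through the back of the uncut mosquito.

My sheet asks only for segment eight, though. That is at the opposite end of the abdomen, well clear of those fibres, and intact and dissected preparations give similar counts there. I will keep the inherited protocol.

Tomorrow I will inject about 75 µM CM-DiI with 0.75 mM Hoechst 33342 in PBS and give the live females 20 minutes at 27°C. Then I will chill them, dissect and mount the dorsal walls. I will count labelled, nucleated cells inside the same segment boundaries on every slide, and compare the two diets with each female contributing one value.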